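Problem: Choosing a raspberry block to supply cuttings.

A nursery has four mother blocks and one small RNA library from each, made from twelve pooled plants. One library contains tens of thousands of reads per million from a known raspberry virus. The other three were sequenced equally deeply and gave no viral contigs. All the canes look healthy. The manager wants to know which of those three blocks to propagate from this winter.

The three candidate blocks have been cleared only by small RNA counts. These depend on host silencing as well as virus abundance, so even twelve infected plants can give a blank library. Dividing the strong block's signal by twelve provides no detection limit for the others.

Remedy: Postpone the choice. Run RT-PCR on all four pools with matched primers and positive and negative controls, and sequence the products. Test every member of each pool that amplifies. Compare blocks by positives over plants tested, with binomial intervals, and take cuttings only from mothers that tested negative.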